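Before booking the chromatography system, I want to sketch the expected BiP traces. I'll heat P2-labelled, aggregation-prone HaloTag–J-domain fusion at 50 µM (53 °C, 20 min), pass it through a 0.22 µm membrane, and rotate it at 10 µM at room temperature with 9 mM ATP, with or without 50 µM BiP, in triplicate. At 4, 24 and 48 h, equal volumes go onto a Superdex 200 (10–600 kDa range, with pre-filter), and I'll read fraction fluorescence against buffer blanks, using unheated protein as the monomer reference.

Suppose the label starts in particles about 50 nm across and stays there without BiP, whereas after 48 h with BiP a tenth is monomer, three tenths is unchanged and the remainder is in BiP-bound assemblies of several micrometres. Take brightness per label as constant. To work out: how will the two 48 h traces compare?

The traces depend on which of your three populations can reach the fraction collector. Monomer will enter the pores and elute with your unheated reference. Particles of 50 nm are far above the Superdex 200 range, but small enough to pass the filter and travel between the beads, so they will emerge at the void volume.

It is tempting to put the micrometre assemblies in the void too, giving 90% void and 10% monomer. However, objects several micrometres across are as large as or larger than typical pre-filter pores and the channels between beads. They will mostly lodge in the filter or at the top of the bed, taking 60% of your label with them. Your initial 0.22 µm filtration doesn't prevent this, because they form afterwards.

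Could they fall apart during the run as free BiP and ATP wash away? Some label might bleed through, but restoring the void peak would require most of them to disperse almost immediately, which I wouldn't expect. Growth and trapping of the control particles is excluded by your assumption that they stay at 50 nm.

So sketch the trace without BiP as one void peak of area 100, with essentially no monomer. With BiP, draw a void peak of about 30 at the same position and a monomer peak of about 10, for a total fluorescence of only about 40% of the control. There will be no peak for the large assemblies, and unlabelled BiP will be invisible. The 70% fall in the void peak would greatly overstate disaggregation, and normalising to recovered signal would also mislead, giving 25% monomer when the truth is 10%. Plot absolute fluorescence, read an aliquot of each sample before injection, and express monomer relative to that input. A brief spin of a parallel aliquot, followed by reading or imaging the pellet, should account for the missing label.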